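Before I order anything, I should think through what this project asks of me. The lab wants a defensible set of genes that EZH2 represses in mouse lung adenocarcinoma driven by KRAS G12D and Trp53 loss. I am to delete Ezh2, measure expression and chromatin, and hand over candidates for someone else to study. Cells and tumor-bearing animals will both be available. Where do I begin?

Most people would begin with knockout cells on plastic, see Hox genes go up, and trust the rest of the list. In this cancer that reassurance is false. Hox rises in Ezh2-null monolayers and stays off in null tumoroids and tumors, and many signatures run opposite ways. My biggest decision is therefore which cells to profile.

First, I'll set up tumoroids of each genotype, accepting harder expansion for a closer match to the tumor. Each 24-well Transwell insert gets about 5000 cells in equal parts supplemented DMEM/F-12 and growth factor-reduced Matrigel. The 500 µL of medium underneath needs changing every second day until harvest at 10–14 days. I'll verify excision by PCR.

Second, I'll sort cells from wild-type and null tumors and take their RNA straight away. Foxp2 responds to deletion in every one of these settings, so it serves as my positive control.

Third, I'll analyze the two datasets separately, null versus wild type, and intersect the genes with log fold change over 0.5 and FDR under 0.05. A handful is a normal yield.

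Fourth, I'll do spike-in-normalized H3K27me3 ChIP and require candidates to lose half or more of the mark. Null tumoroids shed most peaks but hold on to some, including at Hox promoters. That remnant might be what silences Hox, or monolayers might favor a state with Hox activators that tumoroids lack. Putting expression ahead of ChIP works either way.

Last, I'll add back normal or catalytically dead EZH2. I expect Foxp2 to be repressed only by the working enzyme, and I'll hand over the candidates that behave likewise.

Today I'll order inserts and Matrigel and reserve the sorter for the next tumor harvest.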